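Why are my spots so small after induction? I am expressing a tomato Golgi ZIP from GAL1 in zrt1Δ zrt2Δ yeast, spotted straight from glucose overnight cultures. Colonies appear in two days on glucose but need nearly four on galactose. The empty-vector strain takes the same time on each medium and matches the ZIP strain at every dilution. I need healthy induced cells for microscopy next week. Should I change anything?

A growth defect can be attributed to a transporter only by comparison with the empty vector on the same medium. When an induced ER or Golgi ZIP falls behind that control, it may be releasing too much zinc into the cytosol, even in an uptake mutant. That is when you would check whether TPEN, a chelator that crosses membranes, makes the strain grow better.

Your vector strain slows down just as much, so there is no ZIP-dependent defect to rescue. The ordinary explanation fits. Yeast generally grows more slowly on galactose, and cells coming straight from glucose lag while their GAL genes emerge from repression.

Grow your starters in selective medium with 2% raffinose, then add galactose to 2% during log phase. Examine the cells over the next several hours to find a good imaging time, and simply allow galactose plates longer to grow. Keep the vector alongside throughout. Matching growth does not tell you whether the protein transports zinc, but it gives you no reason to delay the microscopy.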